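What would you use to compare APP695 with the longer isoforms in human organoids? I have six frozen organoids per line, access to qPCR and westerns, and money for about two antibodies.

I'd use isoform-specific qPCR as the main comparison and westerns as confirmation, because the proteins overlap once glycosylated.

1. Treat each organoid as a replicate, and extract RNA and protein from the same one using a combined kit. If they're tiny, pool them into three pairs. Try the extraction on spare material first.

2. Use junction-spanning assays for APP695 (exons 6 to 9), APP751 (7 to 9) and APP770 (7 to 8), plus total APP. Standard curves from synthetic templates let you compare isoforms directly. Include two stable reference genes.

3. Buy a validated C-terminal APP antibody, such as Y188, and a KPI-domain antibody, ideally from another host for two-colour detection. The KPI antibody detects 751 and 770 together, and may cross-react with APLP2, which also has a KPI domain. In cortex it can give an extra band near 100 kDa of uncertain identity, so if your organoids show one, count it as APP only if it also matches the C-terminal signal and an isoform standard.

4. Run 10 to 20 µg on a 7.5% Tris-glycine or 3 to 8% Tris-acetate gel, normalising to total protein. Lysates from cells expressing individual isoforms make the best size standards.

For a cheaper readout of proportions, RT-PCR with primers in exons 6 and 9 gives all three products in one lane. Keep the cycle number low, as the shortest amplifies preferentially.

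Measure MAP2 and GFAP by qPCR too. APP695 is mainly neuronal, so differences between lines may reflect cell composition or maturity. Organoids from one batch also won't capture variation between differentiations.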